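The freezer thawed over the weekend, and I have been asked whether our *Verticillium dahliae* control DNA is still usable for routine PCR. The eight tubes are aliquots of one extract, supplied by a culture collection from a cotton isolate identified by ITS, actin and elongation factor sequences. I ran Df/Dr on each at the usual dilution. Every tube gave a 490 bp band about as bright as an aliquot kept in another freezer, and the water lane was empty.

Is a band enough here? It would fall short if I were putting a name to a fresh isolate from cotton. These primers can also amplify the lookalike *Gibellulopsis nigrescens*, along with *V. isaacii* and *V. longisporum* A1/D1, so even a plausible colony from a plausible host would need its ITS read and compared in a tree with authenticated strains.

But all eight tubes contain the same extract, and its identity was settled by sequencing three loci. Thawing can damage DNA, but it cannot change which species the DNA came from. The only open question is whether it still amplifies, and I have measured that directly, at the dilution we use, beside an unaffected aliquot and a clean blank.

I will pass all eight for use as endpoint PCR controls, with no extra identification work. Band brightness is only a rough guide to quantity, but we need just a dependable positive. I will log the thaw, attach the gel image and move the box to the working freezer.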